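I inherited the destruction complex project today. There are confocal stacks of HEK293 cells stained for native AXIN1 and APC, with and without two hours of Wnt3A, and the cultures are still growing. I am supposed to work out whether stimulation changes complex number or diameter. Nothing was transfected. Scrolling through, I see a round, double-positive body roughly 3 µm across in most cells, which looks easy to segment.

I should repeat the staining with E1B-55k included, fill its 3D outline, and tally overlapping objects separately. Even without transfection, this adenoviral protein in HEK293 sweeps AXIN1, APC, DVL2 and tankyrase into usually one perinuclear aggregate measuring 1–4 µm. My easy target could be exactly that, swamping the diameters I want. Still, not every lab sees these bodies clearly, and position won't settle it, so I need to check ours. I'll trust a Wnt3A effect once it holds after E1B-55k knockdown and in cells that never had the protein.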